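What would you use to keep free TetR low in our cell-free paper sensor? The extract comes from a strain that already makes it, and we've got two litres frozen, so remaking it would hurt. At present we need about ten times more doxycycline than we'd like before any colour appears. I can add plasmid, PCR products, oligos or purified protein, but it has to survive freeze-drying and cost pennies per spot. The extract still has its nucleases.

I'd use a decoy plasmid carrying about 20 bare tetO sites with varied spacers. Circular DNA escapes RecBCD, freeze-dries well and costs well under a penny per spot at these amounts. Leave out promoters, which would compete with your reporter for the extract's resources. They also make weaker TetR decoys per site in cells, and may do so in extract.

Try 0, 1, 3, 10 and 30 nM plasmid, giving up to 600 nM sites, against a doxycycline series. Keep total DNA constant with empty vector, and use clean, RNase-free preps. Incubate the decoy with extract for ten minutes before adding the reporter and drying. Choose the highest dose whose blank stays pale at your read time, judged on freeze-dried spots.

For a faster start without cloning, or if you need more sites, use a tetO hairpin oligo with phosphorothioate-protected ends at roughly 0.03 to 3 µM. Protection is partial, so check that the effect lasts through colour development. PCR products would need GamS or Chi-site DNA, making them less attractive.

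A decoy may not deliver the whole tenfold, because the TetR is still there and can soak up doxycycline. If the gain plateaus, add anhydrotetracycline just below the level that gives colour, to fill some of that capacity, and store the spots in the dark. Blending with TetR-free extract is the other fallback, and still uses your stock.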